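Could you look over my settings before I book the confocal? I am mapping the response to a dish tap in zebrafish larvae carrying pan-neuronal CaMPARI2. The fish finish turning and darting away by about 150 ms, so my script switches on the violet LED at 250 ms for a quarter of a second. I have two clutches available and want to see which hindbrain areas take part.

Change the LED onset to 750 ms after the tap, and keep the 250-ms duration. CaMPARI2 tends to convert best well after a brief movement has finished. Your current timing risks faint, inconsistent labeling, whereas waiting can raise enrichment in the strongest hindbrain areas by roughly half or more.

That benefit has not appeared in every lab, so spend your first clutch checking it. Try 250, 500, 750 and 1,000 ms with about ten larvae apiece, judging strength and consistency in auditory and reticulospinal areas chosen in advance.

Use the best delay on the second clutch. Deliver about 100 taps, 45 s apart, with 405-nm light measured at around 1.1 W/cm². Control siblings get identical taps and flashes, except that each flash ends as the tap begins. Make sure escape rates agree between groups.

After atlas registration, take each area's red/green ratio, R, and compute log2(R / median control R) per larva. Should the expected areas look dim, reconsider the onset before turning up the LED.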